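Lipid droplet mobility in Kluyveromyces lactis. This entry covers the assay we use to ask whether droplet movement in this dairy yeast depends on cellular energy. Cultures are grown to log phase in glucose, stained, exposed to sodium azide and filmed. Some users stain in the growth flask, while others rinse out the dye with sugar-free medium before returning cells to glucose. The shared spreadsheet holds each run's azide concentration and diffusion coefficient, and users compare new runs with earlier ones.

The usual practice is to compare runs by azide concentration, which overlooks how the drug arrived. In budding yeast, a prior sugar-free wash roughly halves the slowing caused by direct addition, perhaps by limiting acidification. This is unconfirmed for K. lactis droplets.

1. Log the delivery route and fix it within each project, because equal doses may act unequally.
2. Before comparing across routes, test both on a split culture. Dose one half directly. Wash the other five times without sugar, then add 2% glucose with 0.02% azide. Use that same dose and a 30-minute exposure for both.
3. Carry untreated, starved and washed-then-refed controls at equal medium pH to expose handling effects.
4. Measure luciferase ATP, calibrated pHluorin pH and volume, since these describe the treatment received.
5. Film for a minute at 0.5-second intervals. Fit the first ten lags of ensemble mean square displacement for the slope K, and report 1 − K(treated)/K(untreated).
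6. Match acidification with sorbate and shrinkage with NaCl. Comparable slowing under either means energy loss is not required as an explanation.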